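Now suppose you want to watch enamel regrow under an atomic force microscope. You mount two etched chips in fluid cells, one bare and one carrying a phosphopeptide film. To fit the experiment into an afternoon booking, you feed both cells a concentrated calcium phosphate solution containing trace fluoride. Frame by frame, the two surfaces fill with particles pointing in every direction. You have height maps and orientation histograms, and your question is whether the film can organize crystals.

Those images record both mineral that grows from the surface and mineral that simply lands there. In a highly supersaturated feed, spontaneous precipitation probably dominates, so even a good template can resemble bare enamel, fluoride notwithstanding. Before dismissing the film, put fresh coated and bare chips in artificial saliva, refresh it daily, and image around days three and six. Then section them to see whether aligned crystals continue out of the enamel. The evidence for this schedule is narrow, so check that your bare chip collects little mineral.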